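A blood analyser's job is to sort white cells into types, and some do it by staining the enzyme myeloperoxidase. Neutrophils release this enzyme during isolation, so some stain faintly and are recorded as monocytes. A slide examined for cell shape shows what they really are.

Immunologists count antigen-specific T cells with probes that bind their receptors. In tumours, after vaccination against a self antigen, the probes can find fewer cells than a cytokine test does, probably because impaired cells bind them poorly. Both methods assume that a cell keeps its identifying signal whatever happens to it.

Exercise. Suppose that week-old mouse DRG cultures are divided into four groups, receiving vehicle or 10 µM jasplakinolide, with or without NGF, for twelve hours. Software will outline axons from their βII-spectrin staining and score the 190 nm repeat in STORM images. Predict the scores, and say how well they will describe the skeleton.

Solution. Spectrin identifies axons here just as the enzyme and receptor identify cells. Wherever it is missing, the software sees no axon and records no defect.

The analogies cannot tell you which groups suffer, so learn this. NGF withdrawal disorders spectrin without lowering coverage, and the deprived vehicle group will correctly score low. Both drug groups should score near healthy controls, but too flatteringly: jasplakinolide preserves most regions while depleting others of spectrin. The mechanism is unknown.

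Outline axons from βIII-tubulin instead, using distal regions, as proximal ones appear poorly periodic even in controls. Calculate occupancy as spectrin-positive length divided by total length. Report it separately from periodicity, because simply averaging in empty segments would confuse absence with disorder.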